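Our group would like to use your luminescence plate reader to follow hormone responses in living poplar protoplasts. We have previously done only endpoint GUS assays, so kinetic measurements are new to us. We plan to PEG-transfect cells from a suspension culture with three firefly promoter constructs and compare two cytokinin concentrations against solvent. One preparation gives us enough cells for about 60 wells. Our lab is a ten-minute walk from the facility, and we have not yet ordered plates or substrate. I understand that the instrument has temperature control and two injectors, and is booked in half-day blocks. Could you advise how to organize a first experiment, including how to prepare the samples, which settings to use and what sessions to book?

Plan to transfect and read on the same day, because luciferase accumulated overnight can mask induction. I'd book an afternoon extending into the evening, plus the next morning, for a pilot, then an afternoon a week later for the full comparison. Poplar may need its own timing, so pilot one responsive construct with rests of four, six and eight hours and overnight. Choose the clearest separation between hormone and solvent, even if it's dimmer.

1. Order sterile white 96-well plates, clear seals and D-luciferin potassium salt.
2. Transfect early in the morning, pooling cells for each construct before dispensing. Start with about 20,000 cells in 100 µl of hormone-free osmotic medium and a six-hour rest in the dark.
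3. For the full comparison, allow 45 wells for three constructs, three treatments and five replicates. Use six for a cytokinin reporter such as TCSn and six for constitutive luciferase, both with and without hormone, plus three untransfected wells.
4. Carry the plate sealed and level in an insulated box at room temperature.
5. Set the reader to your culture temperature, usually about 25 °C, with one-second integration, no emission filter and no shaking. Keep the gain fixed, with room for induction.
6. After the rest, add luciferin to 200 µM. Read every five to ten minutes, allowing an hour for settling and baseline, then three hours after treatment.
7. Add 10 µl of hormone to give, for example, 0.1 or 1 µM trans-zeatin, matching solvent throughout. A multichannel pipette is gentler than the injectors and fast enough.

Compare baseline-normalized curves with their solvent controls. If the pilot is still rising at the end, book consecutive blocks thereafter, and plan on three independent preparations.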